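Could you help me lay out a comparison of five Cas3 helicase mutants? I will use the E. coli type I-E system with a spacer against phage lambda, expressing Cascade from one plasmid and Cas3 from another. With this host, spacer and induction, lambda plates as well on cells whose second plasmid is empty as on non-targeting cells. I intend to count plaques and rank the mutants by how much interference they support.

Go ahead with plaque counts, using your non-targeting strain as the reference.

Plaques mislead when Cascade protects cells without its nuclease. That happens with the Aggregatibacter actinomycetemcomitans type I-F1 system against M13 in E. coli, where a dead Cas2/3 can appear functional. In your setup, however, leaving the second plasmid empty restores full plating. Protection therefore requires Cas3, and a fall in plaque number reports the contribution you want to measure.

1. Prepare the five mutant strains, a wild-type Cas3 strain and the non-targeting strain. Keep the host and induction you described, and use the same lambda spacer in all the targeting strains, since those are the conditions under which you know protection needs Cas3.

2. Grow three independent cultures of each to a similar density. Medium containing maltose and magnesium helps lambda adsorb.

3. Make one tenfold dilution series from a single phage stock. Mix equal volumes with each culture, allow adsorption, and plate in soft agar.

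4. Incubate overnight and count plates with well-separated plaques. Divide each count by the volume plated and by the dilution, expressed as a fraction, to get the titre. Where no plaques appear, record the detection limit.

5. Calculate efficiency of plating as the titre on each test strain divided by the titre on the non-targeting strain. Take logarithms before calculating the mean and spread of the replicates.

6. Rank the mutants from lowest to highest efficiency of plating, treating differences within replicate scatter as ties. Report those that match wild type as retaining interference, those that match the non-targeting strain as having lost it, and those clearly in between as partly impaired.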